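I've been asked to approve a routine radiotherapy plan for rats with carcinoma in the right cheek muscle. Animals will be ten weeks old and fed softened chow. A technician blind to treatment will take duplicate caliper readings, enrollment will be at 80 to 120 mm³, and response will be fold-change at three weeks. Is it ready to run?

Most people would ask about favoritism toward the treated group, but the technician won't know which that is.

I'm more bothered that the starting number includes material besides the thing being studied. Anything else that registers gets booked to the target, and repetition faithfully reproduces the excess. A cell weighed as it enters division can seem to be building itself faster when the extra gain comes from swelling, possibly through ion uptake.

Here the extra would be cheek muscle. We might enroll nearly tumor-free rats and then understate growth by dividing by swollen baselines.

In mouse cheeks, calipers can report about 100 mm³ where there is hardly any tumor, despite blinding and duplicates. For rats that is only a suspicion, so I want a check before approving. We'll measure tumor-free cheeks blind, and compare calipers with automated left-right CT subtraction in a few implanted animals. If normal tissue reads near our window, entry and baselines must come from imaging. Failing that, we randomize on a set day after implantation and drop fold-change.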